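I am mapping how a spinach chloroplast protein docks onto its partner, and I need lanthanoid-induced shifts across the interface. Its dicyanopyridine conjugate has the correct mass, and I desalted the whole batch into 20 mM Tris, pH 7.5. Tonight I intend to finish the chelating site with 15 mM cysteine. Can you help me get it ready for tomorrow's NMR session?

Your desalted batch contains no NaCl, and this condensation depends on salt. It also needs far more cysteine than other cyanopyridine reactions suggest. At 15 mM, expect little reaction overnight, or roughly one addition if you restore salt alone.

Incubate 50 µM conjugate with **300 mM NaCl and 0.5 M cysteine** in 50 mM Tris-HCl and 10 mM TCEP, at pH 7.5 and 25 °C, for 30 minutes. Proteins may respond differently, so verify both additions by a 208 Da increase before desalting again.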